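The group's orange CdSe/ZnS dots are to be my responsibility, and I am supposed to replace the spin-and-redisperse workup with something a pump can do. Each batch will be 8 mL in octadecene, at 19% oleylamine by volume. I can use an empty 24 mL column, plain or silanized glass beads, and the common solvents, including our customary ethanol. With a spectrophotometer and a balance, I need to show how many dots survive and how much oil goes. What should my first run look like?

The loading solvent is my main decision. Habit says ethanol, because it brings the dots down in a tube, but now I need them to stay put under flow. Ethanol agglomerates don't stick to flat slides as far as the eye can tell, and I have no established answer for a packed bed. With methanol, the oil remains a separate phase and silanized beads retain the dots. That may be because the oil coats the beads, or partly because the bed and frits trap material. I needn't settle that to proceed.

The plain beads are out, since crude won't wet them under methanol. I want nonporous octadecyl-silanized ones of 70–110 μm.

First I'll shake a little crude with beads and methanol, hoping to see coated beads instead of stray droplets or flocs. A small column will be the real test. Then the run goes like this:

1. I pack the column and measure VE, the volume needed to clear 99.5% of a dye pulse.
2. I condition with methanol and load 2 mL of crude in methanol at 10 mL/min. I won't assume a whole batch fits in one injection.
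3. I wash with 2 VE of methanol.
4. I wash with 0.5 VE of ethanol, where its better mixing with oil and ligands helps me.
5. I elute with hexane, collecting whatever fluoresces.

For the accounting, I'll compare first-exciton absorbance × dilution × volume in feed, waste and product. Dried waste mass over crude mass gives removal. I expect roughly four fifths for both recovery and removal, with fluorescence largely intact. A ten-minute cycle should match one round of our present workup, using similar amounts of solvent.

Should dots leak during loading, I'll check wetting and try less crude. Should they leak in ethanol, I'll try shortening that wash.

Provided the small column holds them, each batch gets four methanol-loaded cycles.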